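Anyone testing a light-activated disinfectant coating would assume that bare plastic shows the losses to subtract. But roughened plastic takes many bacteria out of the water, probably by adhesion, while the coated surface takes few in darkness. Subtract that loss, and you understate the killing.

Antiviral coatings meet similar trouble. They are scored against bare steel, which itself greatly reduces some viruses during long wet contact, so a working coating can look useless. In both cases, the reference produces the very outcome being sought.

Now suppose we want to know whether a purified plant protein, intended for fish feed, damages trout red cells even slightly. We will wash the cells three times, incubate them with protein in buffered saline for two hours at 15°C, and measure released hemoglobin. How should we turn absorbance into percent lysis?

We need a zero, and the obvious candidate leaves fragile cells in surroundings different from the test's. Whenever a reference does damage that the treated sample escapes, subtraction eats into the real effect.

Saline is our bare surface. Washed red cells can lyse in protein-free buffer, and added protein can spare them, probably by coating plastic and membranes. Our protein could prevent some lysis, cause some, and appear harmless. For cold trout cells, that is a suspicion to check.

We cannot switch a protein off like a lamp, so we need an inert substitute. Run bovine serum albumin (BSA) in the same saline at matching molarity, alongside saline-only and fully lysed wells. Calculate 100 × (test − BSA)/(full lysis − BSA). If saline reads above BSA, it is an unsuitable zero, and merely equalling it cannot clear the protein.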